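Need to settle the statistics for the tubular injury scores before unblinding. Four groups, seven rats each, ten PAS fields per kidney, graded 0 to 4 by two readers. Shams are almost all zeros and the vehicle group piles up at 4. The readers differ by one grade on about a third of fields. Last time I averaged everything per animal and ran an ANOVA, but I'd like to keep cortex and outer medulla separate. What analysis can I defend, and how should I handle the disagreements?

I'd keep one score per rat per region, averaging across fields and both readers, and replace the ANOVA with exact permutation rank tests, which cope with ties and your floor and ceiling. Prespecify the comparisons that matter, probably each treatment against vehicle in each region, and apply Holm correction across those four. Shams can simply confirm that the model worked. Plot every rat with group medians, and report an effect size such as Cliff's delta with its confidence interval.

If you need to test whether treatment effects differ between regions, use a cumulative link mixed model, with group, region, their interaction and reader as fixed effects, and rat and field within rat as random effects. Near-uniform scores can destabilise it, so omit the shams.

One-grade disagreements on a third of fields are unremarkable. Average them, and reserve a blinded third reading for gaps of two or more. Report weighted kappa from the original scores, and check whether one reader consistently scores higher.

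Before unblinding, check that both regions are adequately sampled, ideally with ten fields each. Since vehicle scores saturate, consider adding percentage of necrotic tubules as a secondary outcome. Date the plan, noting that the sham and vehicle distributions were already apparent.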